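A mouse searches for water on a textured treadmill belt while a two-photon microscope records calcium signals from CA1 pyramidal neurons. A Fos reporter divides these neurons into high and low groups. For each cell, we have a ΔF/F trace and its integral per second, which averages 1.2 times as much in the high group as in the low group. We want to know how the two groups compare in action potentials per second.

Let a cell fire r spikes per second, each adding an area a to its trace. If these areas sum roughly linearly, the integrated signal per second is S = a × r. Dividing one group by the other gives:

S_high/S_low = g × (r_high/r_low), where g = a_high/a_low.

The firing ratio is therefore (S_high/S_low)/g.

Using one set of inference parameters silently sets g to 1. Yet in slices, a spike produces a smaller transient in Fos-induced CA1 pyramidal cells, even though decay and intrinsic electrical properties resemble those of non-induced cells. A lower peak with the same shape has less area, so we expect g below 1 and an undercount. Even equal signals would then suggest extra spikes or altered patterning in the high group.

That expectation rests on sparse slice evidence, and no standard g exists. Obtain yours by patching adjacent induced and non-induced cells expressing your indicator, evoking counted spikes and bursts, and dividing each response's area by its count. Supposing g were 0.75, the firing ratio would be 1.2/0.75 = 1.6. If g changes with spike count, give a range.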